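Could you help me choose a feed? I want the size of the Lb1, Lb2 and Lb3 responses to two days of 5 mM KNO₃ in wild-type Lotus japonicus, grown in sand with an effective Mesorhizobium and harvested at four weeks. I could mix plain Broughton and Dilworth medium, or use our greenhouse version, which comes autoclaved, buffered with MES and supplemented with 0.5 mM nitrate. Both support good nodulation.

Thanks for asking before you sow. One of your options contains the substance whose effect you want to measure. Wherever that happens, the untreated group may have started responding, and the gap between groups undersells the effect. Even structure prediction seems prone to it. Asked for a receptor on its own, AlphaFold 3 can tuck the receptor's tail where a signalling partner belongs, probably nudging the model toward the partner-bound shape.

The greenhouse nitrate could similarly nudge your controls toward the treated state. You would report too little repression, especially for the most sensitive gene. Healthy nodulation doesn't exclude this, since two days at 0.5 mM costs Lb1 about 60% of its transcript, Lb2 half and Lb3 a third. The effect of continuous exposure is less certain.

Mix the plain, nitrogen-free medium and use it from inoculation onward, as your nodules will supply the nitrogen. Keep controls on it to the end. In the last two days, run 5 mM KNO₃, 5 mM KCl and, as a separate dose, 0.5 mM KNO₃, then compare each with those controls, gene by gene.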